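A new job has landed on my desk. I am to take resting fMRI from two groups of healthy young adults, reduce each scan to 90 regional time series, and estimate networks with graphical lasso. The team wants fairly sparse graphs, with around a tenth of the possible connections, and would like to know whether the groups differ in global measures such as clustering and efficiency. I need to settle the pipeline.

Most people would correct for 24 motion terms and trust partial correlation with the rest, perhaps adding the global signal as one more series for safety. That won't do here. With this age range and parcellation, the global metrics still follow head motion from about 5% to 25% density, and the additional series changes nothing about that. A group that simply moves more could look differently organized. Denser graphs show only weak dependence, but I've been asked for sparse ones.

What weakens the dependence is taking the global signal out before the fit, so I'll build around that.

First I'll regress out linear and quadratic trends, white matter, cerebrospinal fluid and the Friston 24 set, then band-pass at 0.01–0.1 Hz. Here the pipeline forks. One branch stays as it is. In the other, I'll average all brain voxels at each time point, regress every regional series on that average, and carry the residuals forward. The voxel average works on either side of the filter, and the mean of the regions would do too. Both branches keep exactly 90 nodes.

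Next I'll adjust the penalty person by person so that densities match, from 2% to 50% in increments of 2%. At 10%, I'll correlate every metric with mean framewise displacement across participants.

Should the untouched branch sit near zero with tight confidence intervals, I can lead with it. Failing that, I'll lead with the regressed branch wherever its correlations are smaller. If some dependence persists, I'll try mean displacement and mean brain-wide connectivity as group-level covariates, borrowing from full-correlation work without knowing that it carries over.

I can't equate less motion dependence with greater accuracy. The team will therefore get both group comparisons, the leftover motion correlations, and a statement of whether the hubs or the group effect changed.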